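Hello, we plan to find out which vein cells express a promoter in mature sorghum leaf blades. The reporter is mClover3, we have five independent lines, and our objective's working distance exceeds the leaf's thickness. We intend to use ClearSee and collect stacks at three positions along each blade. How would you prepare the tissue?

Reaching the veins is what most people would fret about, but your objective covers that.

I would think about what else disappears while the leaf turns transparent. Processing can carry off poorly attached material and leave a convincing blank. Harvesting cells from cultured heart tissue with a protease probably also strips the dish's coating, making the tissue seem exhausted. Your clearing could similarly cost you fluorescence, and expressing cells would look silent.

In rice, survival depends on both protein and fixation. Ninety minutes preserves mKOκ, but mClover3 requires a scraped surface and three hours. I can only suspect the same of sorghum, so test a known positive leaf. Scrape it two or three times, fix pieces in 4% formaldehyde for three hours under cycled vacuum, and clear them. Compare them with live scraped and freshly fixed pieces at identical settings and depth. If the preparation works, shallow cells that are bright in life should remain bright.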